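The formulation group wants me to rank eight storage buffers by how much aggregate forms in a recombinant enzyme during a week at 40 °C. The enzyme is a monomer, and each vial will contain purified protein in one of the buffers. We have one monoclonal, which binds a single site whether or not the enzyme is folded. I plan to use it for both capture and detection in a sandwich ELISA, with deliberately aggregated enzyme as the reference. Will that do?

This sandwich can count anything that presents two accessible copies of the epitope, so I should ask what in my vials could do that.

The design can disappoint in plasma assays for a normally oligomeric protein such as p53, where controls can read almost as high as patients. Native dimers and tetramers may be responsible there, or anti-mouse antibodies may be bridging the reagents. For that kind of job I would choose the pair using real case and control plasma.

My enzyme, though, is a purified monomer in buffer. Once a single molecule is captured, its only site is occupied and the detector has nowhere to bind. There is no native oligomer to count and no plasma to contribute background. Signal above the blank should therefore come from molecules that have stuck together, which is what I want to measure.

I will confirm the reagents on the aggregated reference, dilute all samples into the same assay diluent, and include buffer blanks and unheated enzyme. Then I will go ahead with the one antibody on both sides and rank the buffers at equal protein concentration.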